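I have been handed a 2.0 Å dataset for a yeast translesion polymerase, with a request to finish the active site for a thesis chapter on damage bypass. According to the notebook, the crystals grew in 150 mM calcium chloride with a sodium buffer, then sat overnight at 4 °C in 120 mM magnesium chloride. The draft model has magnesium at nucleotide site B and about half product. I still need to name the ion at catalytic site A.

My instinct is to type in magnesium, but what would justify that? Site B may get its new metal along with a fresh nucleotide, so it cannot speak for its neighbor. The product records a whole night of chemistry, whereas I need the occupant at freezing. Calcium from the growth drop could still hold 70-80% of site A. That figure is thinly supported and may not carry over to yeast, so I will use it only to begin.

I will enter calcium at 0.7 and magnesium at 0.3, cap the total at one, and hold their B-factors close to the ligands'. Site B and product get their own occupancies. Then I will reverse the ratio and see whether refinement ends in the same place.

If loosely restrained bonds approach 2.4 Å, I must not jump to sodium, because calcium gives those too. What separates them is calcium's eight extra electrons and stronger anomalous signal, so I will inspect both the ordinary and anomalous difference maps. Should there be no excess scattering, I will accept a light ion.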